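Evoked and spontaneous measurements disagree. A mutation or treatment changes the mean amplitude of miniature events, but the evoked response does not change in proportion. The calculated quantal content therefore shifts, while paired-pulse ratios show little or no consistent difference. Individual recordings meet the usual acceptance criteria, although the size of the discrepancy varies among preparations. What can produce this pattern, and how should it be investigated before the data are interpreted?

Suspect biased mini measurement first, although real compensation can occur without changing paired-pulse ratios. Check in this order:

1. Detection thresholds hide small minis, distorting their mean. Inspect histograms, plot the discrepancy against noise, and test recovery of simulated events.
2. Nonlinear summation or poor clamp compresses large responses. Repeat in lower calcium or with better voltage control, which should shrink the discrepancy.
3. Minis and evoked responses may sample different synapses. Measure quantal size in the stimulated pathway using strontium.
4. At hyperexcitable fly neuromuscular junctions, enlarged minis may contain several vesicles, even in TTX or zero calcium. Lower calcium per genotype until about 80% of stimuli fail, then take the first evoked amplitude peak as quantal size.
5. Release site number or the releasable pool may have changed, as in homeostatic compensation. Test with cumulative train amplitudes or variance-mean analysis.

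Interleave controls and compare by animal. Claim altered release only if an estimate independent of mini amplitude, such as failure analysis, agrees.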